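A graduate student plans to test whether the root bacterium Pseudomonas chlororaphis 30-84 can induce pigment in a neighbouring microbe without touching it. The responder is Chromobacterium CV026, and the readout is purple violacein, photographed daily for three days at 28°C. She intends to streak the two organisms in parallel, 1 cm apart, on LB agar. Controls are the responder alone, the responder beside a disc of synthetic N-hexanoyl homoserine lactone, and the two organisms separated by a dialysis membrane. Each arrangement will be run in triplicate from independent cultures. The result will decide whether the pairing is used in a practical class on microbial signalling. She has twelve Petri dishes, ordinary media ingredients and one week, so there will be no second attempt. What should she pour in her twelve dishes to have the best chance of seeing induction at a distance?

CV026 cannot make its own acyl homoserine lactone, but it turns purple when a neighbour supplies one with a short chain. Strain 30-84 makes signals of this kind, so the pairing is chemically sensible. The question is whether enough signal arrives while the responder is still able to make pigment.

A small molecule diffuses through agar over roughly a centimetre in a day, so the proposed gap suits a three-day experiment. It is tempting to conclude that closer must be better. However, 30-84 also releases phenazines and other antimicrobials, and these too are most concentrated beside the streak. Moving closer should increase induction until the response saturates, but could then reduce the colour by inhibiting growth. The strongest purple may lie at an intermediate distance, and parallel streaks test only one.

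Would a different medium help? Growth on LB tends to make it alkaline, which opens the lactone ring and inactivates the signal. That matters most for a single dose left for days, whereas a living producer keeps replenishing it, and violacein remains once made. We should expect colour within the first day or two, so buffering is unlikely to decide the result. A poorer medium might reduce antimicrobial output, but it could also reduce cell density and signal. LB supports both organisms at 28°C and supplies the tryptophan from which violacein is built. Softer agar offers little, since ordinary agar barely hinders such small molecules and better restrains bacterial spreading.

The controls cover the main misreadings. The responder alone reveals spontaneous pigment, the synthetic signal shows that it can respond, and the membrane tests induction with contact blocked. The producer's orange phenazines should be easy to distinguish from purple within the responder streak. Four arrangements in triplicate also use exactly twelve dishes, leaving no good reason to sacrifice replication for a comparison of media.

She should pour ordinary LB agar in all twelve and keep her controls. The one adjustment worth making is to angle the streaks on the three test plates, so the gap widens from about 4 mm to 15 mm without their touching. This includes her original spacing and costs nothing. Induction is very likely, and the plates should also show the best distance for the class.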